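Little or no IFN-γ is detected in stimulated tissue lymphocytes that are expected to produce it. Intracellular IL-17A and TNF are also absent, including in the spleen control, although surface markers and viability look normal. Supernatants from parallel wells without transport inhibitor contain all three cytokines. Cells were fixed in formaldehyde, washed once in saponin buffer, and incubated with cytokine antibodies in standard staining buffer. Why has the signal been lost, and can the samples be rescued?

The signal was most likely lost because the cytokine antibodies were applied without saponin. Saponin permeabilisation is reversible, so in standard staining buffer the antibodies could no longer enter the cells. The supernatants confirm that stimulation worked, and the loss of all three cytokines, even in spleen, fits a shared staining fault.

The samples can probably be rescued, since fixation retains the cytokines inside the cells. Incubate the remaining cells for 15 minutes in buffer containing 0.1 to 0.5% saponin, or a commercial permeabilisation buffer. Add fresh cytokine antibodies in that same buffer for 30 to 60 minutes in the dark, wash twice with saponin present, and return to standard buffer only for acquisition. Cells kept dark at 4°C for a few days usually restain adequately, although tandem dyes may have deteriorated.

Test stimulated and unstimulated spleen first, because a restored TNF signal confirms the diagnosis without using precious tissue cells. If it remains negative, check that active brefeldin A or monensin was added to the wells used for staining. Without it, much of the cytokine will have been secreted, and restaining cannot recover it.

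In that case, or if no cells remain, repeat with fresh cells and 5 to 10 µg/ml brefeldin A during a four-hour stimulation. The existing supernatants still provide a measure of total production.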